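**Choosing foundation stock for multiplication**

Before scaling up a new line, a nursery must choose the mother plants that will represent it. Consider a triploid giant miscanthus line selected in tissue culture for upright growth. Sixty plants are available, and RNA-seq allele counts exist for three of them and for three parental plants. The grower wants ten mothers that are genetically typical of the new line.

First establish what is typical. Cultured plants may be chimeric or differ in large deletions, so a profile restricted to shared changes can omit the predominant deletion. Reserve replicate agreement for point markers.

Compare each sequenced plant separately with the parent at consistently heterozygous sites, recording every run of full or partial allele loss across adjacent genes. Genotype these regions in DNA from all sixty plants, using roots, rhizomes and leaves alongside parental controls, and confirm copy number. Choose mothers that carry the prevailing genotype in every tissue tested.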